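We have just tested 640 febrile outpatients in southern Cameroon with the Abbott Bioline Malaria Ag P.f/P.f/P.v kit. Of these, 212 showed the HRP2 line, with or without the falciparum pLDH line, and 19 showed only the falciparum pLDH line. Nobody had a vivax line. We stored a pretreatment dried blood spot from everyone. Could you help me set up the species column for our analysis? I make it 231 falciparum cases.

Enter 212 as falciparum and 19 as "malaria positive, species unresolved". Despite its label, the falciparum pLDH line (T2) also reacts with P. malariae and P. ovale, and T2 alone appears to be their usual result. Those 19 therefore count toward overall positivity but should not be called falciparum, even provisionally. Run PCR for all four species on their spots before assigning any. Patients still need prompt treatment covering possible falciparum. The evidence is limited and laboratories disagree, so tabulate your line patterns against PCR species to see whether this holds at your site.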